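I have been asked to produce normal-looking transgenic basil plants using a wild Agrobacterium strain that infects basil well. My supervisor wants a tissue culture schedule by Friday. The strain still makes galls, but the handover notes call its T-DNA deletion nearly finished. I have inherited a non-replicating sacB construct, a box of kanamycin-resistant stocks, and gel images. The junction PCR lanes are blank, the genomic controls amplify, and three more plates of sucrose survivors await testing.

Sucrose survivors can carry this deletion only if their ancestor integrated the donor, and nothing here shows that any did. I will check the parent on kanamycin and shelve those plates. Normal plants depend on a disarmed strain, so my schedule starts there.

I need a replicating donor to give recombination more opportunities. I will use borderless pVS1, with sacB, eforRed and a backbone resistance gene. Its 1 kb arms will match DNA beyond the outermost borders and surround spectinomycin resistance and sfGFP between direct FRT repeats.

Resistance alone will now prove only that the plasmid arrived. I will therefore grow eight transformants in separate antibiotic-free overnights, then spread them on M9 with spectinomycin and 10% sucrose. I want colonies that stay green and never turn red on restreaking. After PCR from outside both arms, I will excise the cassette with an unstable Flp plasmid and cure it. The FRT scar is harmless for our purpose.

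I cannot promise a date, since this approach has no established success rate. Basil work begins once sequencing shows an otherwise intact Ti plasmid, only the parent makes galls, and the mutant delivers a reporter.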